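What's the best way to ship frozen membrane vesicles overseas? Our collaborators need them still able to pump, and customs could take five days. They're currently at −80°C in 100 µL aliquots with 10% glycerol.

Use a liquid nitrogen dry shipper if you can borrow or hire one. It holds below −150°C, typically for ten days or more, so a customs delay shouldn't cost you activity. Dry ice works just as well and is often cheaper, provided the courier will replenish it during the hold.

1. Thaw one aliquot and record its proton pumping rate as a reference. Keep several others at home.
2. Leave the rest frozen as they are, since 10% glycerol is suitable. Check that the tubes tolerate cryogenic temperatures, and pack them in a precooled secondary container.
3. Charge the shipper for 24 hours, pour off the free liquid and confirm its hold time. For dry ice, use about 20 kg in a thick, vented polystyrene box labelled UN1845, and seal the tubes in gas-tight foil pouches, because CO2 can acidify samples.
4. Include a temperature logger, and have your collaborators confirm import permits and customs paperwork before dispatch.
5. Ship on a Monday, avoiding holidays, and split precious material between two shipments.
6. Have the tubes moved straight to −80°C. After dry ice, leave them there unbagged for about four days so that any CO2 disperses before thawing.

Send your protocol and reference trace too, and ask them to repeat that assay first, using each aliquot only once.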